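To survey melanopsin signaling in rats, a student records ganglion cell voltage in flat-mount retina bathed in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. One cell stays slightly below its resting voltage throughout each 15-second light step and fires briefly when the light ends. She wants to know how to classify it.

Such traces can arise when light withdraws excitation that OFF bipolar cells still supply in darkness.

1. Why might that excitation survive? DNQX at 40 μM may incompletely block GluK1 kainate receptors, so persistence does not establish melanopsin involvement.

2. What should she do before classifying the cell? She should add the GluK1 antagonist ACET (1 μM) and repeat the steps. Leakage should largely disappear.

3. Can she assume this explanation? No, the evidence comes from mice and differs between labs. She must compare voltage before and after ACET, because population spiking may conceal leakage.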